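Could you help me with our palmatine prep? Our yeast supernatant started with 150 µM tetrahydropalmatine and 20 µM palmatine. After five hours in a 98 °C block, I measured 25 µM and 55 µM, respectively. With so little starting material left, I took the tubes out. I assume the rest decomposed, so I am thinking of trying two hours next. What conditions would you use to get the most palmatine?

I would heat for much longer. Making palmatine removes four electrons, but the substrate peak is lost at the first step. Your missing material is probably partly oxidized and still able to finish. A day and a half can deliver around fourfold more product than a few hours.

1. Fill replicate capped tubes, leaving equal air headspace, and measure starting substrate (S0) and palmatine (P0).
2. Extend your palmatine standards to S0 + P0, which is 170 µM here.
3. Hold the tubes at 98 °C, withdrawing sets after 4, 12, 24, 36 and 48 hours to measure substrate (S) and palmatine (P).
4. Work out net yield, (P − P0)/S0, and the unaccounted pool, S0 − S − (P − P0). Yours currently stand at 23% and 90 µM.
5. Finish once samples many hours apart show no rise beyond replicate error.

The intermediates are inferred, so check whether late palmatine gains exceed substrate losses over the same interval. That would indicate a reservoir. Final yields run from roughly one third to four fifths, and only your own curve will place your broth.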